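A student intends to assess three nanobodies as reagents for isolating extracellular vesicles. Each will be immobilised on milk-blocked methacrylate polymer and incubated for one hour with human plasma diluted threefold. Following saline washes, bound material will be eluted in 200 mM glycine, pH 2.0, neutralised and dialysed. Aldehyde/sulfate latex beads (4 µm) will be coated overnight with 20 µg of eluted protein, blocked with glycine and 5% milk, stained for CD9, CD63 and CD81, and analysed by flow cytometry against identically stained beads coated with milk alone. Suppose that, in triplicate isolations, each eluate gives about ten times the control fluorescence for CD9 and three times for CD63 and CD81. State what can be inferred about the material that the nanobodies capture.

Let's start with the bead. Aldehyde/sulfate latex binds vesicles and free protein alike, so we should ask whether aggregates, perhaps formed at pH 2, could supply the signal. CD9, CD63 and CD81 each cross the membrane four times and circulate mainly in membranes. Aggregates of ordinary plasma proteins lack those epitopes, so they would have to bind the antibodies nonspecifically. That could add background, but on blocked beads it is a poor explanation for all three markers rising with a marked preference for CD9. An isotype control would tighten the weaker signals.

Could the milk contribute, since it contains bovine vesicles? Our control beads are already coated with milk and identically stained, so carryover is unlikely to produce a three- to tenfold excess.

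We can therefore infer that all three nanobody preparations recover tetraspanin-bearing material from plasma, most likely extracellular vesicles, with CD9 giving the strongest signal. Each bead pools many particles and antibodies differ in brightness, so we cannot read off marker abundance or co-expression on single vesicles. Purity and intactness remain unmeasured, and an irrelevant-nanobody polymer would show how much of the recovery depends on specific binding.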